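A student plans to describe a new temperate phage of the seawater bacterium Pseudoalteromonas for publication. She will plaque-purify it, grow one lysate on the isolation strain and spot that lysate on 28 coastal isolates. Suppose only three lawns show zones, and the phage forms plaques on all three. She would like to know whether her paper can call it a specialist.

**1. Would three positive lawns justify that description?**

Not yet, because they describe a lysate made on one strain. In temperate Vibrio anguillarum phages, growing the same phage on another strain can multiply the number of inhibited isolates several times over, though some stocks remain narrow. Purified stocks with identical genomes can differ, even when their hosts carry the same annotated restriction-modification systems. In Pseudoalteromonas, she should anticipate that possibility and check it, which costs little for one phage.

**2. How should she run the check?**

She should grow the plaque-purified phage separately on the isolation strain and on another strain that supports plaques, then bring both stocks to one titre between 10^8 and 10^9 PFU/mL. For each isolate, she pours three lawns, each with 0.3 mL of culture in 4 mL of 0.4% marine broth top agar. She spots 10 μL of each stock and scores the zones as clear, turbid or absent, keeping a separate record for each stock.

She also spots serial dilutions and a lysate of each uninfected host, since a concentrated drop can stop growth without phage replication. Zones that never dilute into plaques count as inhibition only. A zone that the uninfected lysate also produces cannot on its own be assigned to the phage.

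**3. What should she do with the two profiles?**

If they disagree, she should sequence both stocks for mutations or contaminating phages, and repeat the spots at equal titre after CsCl purification to exclude soluble inhibitors. Passing each stock through the other host will show whether the difference reverses. If the profiles agree, she can report a narrow range on this panel for stocks from those two strains. She should therefore hold back the word "specialist" until she has tested the second stock, and publish each range beside its propagation host.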